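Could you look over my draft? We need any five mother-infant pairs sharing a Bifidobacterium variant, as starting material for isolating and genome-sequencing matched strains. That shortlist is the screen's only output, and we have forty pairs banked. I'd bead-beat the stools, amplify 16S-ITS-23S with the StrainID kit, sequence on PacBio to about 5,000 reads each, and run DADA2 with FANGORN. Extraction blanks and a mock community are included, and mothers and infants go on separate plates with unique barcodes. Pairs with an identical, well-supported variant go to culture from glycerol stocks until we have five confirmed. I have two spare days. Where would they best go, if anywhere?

Five pairs out of forty is a forgiving target, and every candidate goes on to culture and genome sequencing. What matters is whether an error in the screen could derail that work.

Say the run returns a healthy list of matches. What besides a shared strain would produce it? Leakage from Bifidobacterium-rich infant samples into maternal ones could, but separate plates and unique barcodes close the main routes, and the blanks would reveal widespread contamination. Sequencing errors are unlikely to create the same well-supported long variant in two samples, and the mock community shows whether denoising is behaving. Distinct strains can carry an identical ribosomal sequence, so some matches may prove unrelated. The genomes will settle that, however, and the cost is moving to the next pair.

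Now say few matches appear. At 5,000 reads, a variant making up one percent of a mother's amplicons gives about fifty reads, whereas one at a hundredth of a percent will usually be missed. Some true sharing will therefore go unseen. Would that hurt? It would bias an estimate of transmission frequency, but you are making none, and strains abundant enough to detect are generally the easier ones to isolate. Poor lysis is addressed by bead-beating. Primer bias could lower recovery, though again it matters only if it leaves too few candidates. Gaps in the reference database could blur species names without changing whether two sequences are identical.

There is no guarantee that five pairs will come through, since sharing may be uncommon in this cohort and some stocks may grow poorly. Yet the screen and the first cultures will show that more directly than a two-day pilot could, and the banked material remains available. Extra depth or validation now would mainly improve the completeness of a list that does not need to be complete.

I would spend neither day on additions. Run the draft as written and start culturing when the shortlist arrives.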